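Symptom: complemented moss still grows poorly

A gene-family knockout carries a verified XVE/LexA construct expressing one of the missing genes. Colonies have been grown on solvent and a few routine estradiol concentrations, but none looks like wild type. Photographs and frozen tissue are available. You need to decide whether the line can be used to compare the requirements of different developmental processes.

Most people first raise the dose a little, then discard the line. That can miss both a very sensitive line and an insensitive one.

Measure expression first. Divide transgene transcript abundance by the wild-type sum for the entire family. Even 1 nM can cause enough overexpression to disrupt growth, while other lines level off below the family total.

Then test 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM β-estradiol, together with 1 µM. Keep all the low doses, because every stage of rescue may occur under 1 nM, with only a doubling between stages. Verify that solvent gives null growth and that treated wild type stays normal.

Do not declare failure or a plateau without the 1 µM plate. If it improves expression or rescue over 5 nM, titrate from 1 nM up to 1 µM.

Rank processes by the dose at which they visibly return, as RT-qPCR may miss differences at the bottom. The low range has little testing across lines, so refine your own transitions in twofold steps.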